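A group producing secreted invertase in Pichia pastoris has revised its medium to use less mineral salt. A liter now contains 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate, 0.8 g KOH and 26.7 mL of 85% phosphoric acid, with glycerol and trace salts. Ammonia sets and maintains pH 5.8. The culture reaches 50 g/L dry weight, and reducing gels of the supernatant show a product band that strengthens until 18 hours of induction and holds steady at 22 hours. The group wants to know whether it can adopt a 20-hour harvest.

A band's intensity reflects what has been secreted minus what has been degraded. In basal salts diluted to one fifth throughout, degradation can begin without warning and erase the band, which is why that medium should start with about 5 g/L ammonium chloride. Nitrogen starvation is a plausible cause, though it has not been proven. To see whether the concern applies, we derive the nitrogen reserve.

1. Between pH 5.5 and 6, each phosphoric acid molecule has lost one proton, and a small fraction have lost a second. Neutralization therefore takes about 1.1 equivalents of base.

2. KOH supplies some of that base. Ammonia supplies the remainder and stays in solution as ammonium. With everything in mM, this gives:

Ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

3. Dry cells are about 8% nitrogen, so each gram contains about 6 mmol.

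4. With only 5.3 mL of acid per liter, the reserve would be 1.1 × 78 − 14, or about 70 mM. That corresponds to just 12 g/L of cells, leaving the culture reliant on a controller that senses acidity alone.

5. The calcium, potassium and magnesium sulfates do not appear in the formula. This group lowered those salts but kept 26.7 mL of acid, which is about 390 mM. Its reserve is 1.1 × 390 − 14, or about 415 mM.

6. Dividing by 6 gives nitrogen for roughly 70 g/L of cells. This exceeds the 50 g/L reached, even before pH control adds more ammonia.

The reserve is therefore ample, and no ammonium chloride is called for. The gels can be read in the normal way: load equal supernatant volumes, quantify the intact band, correct for changes in broth volume, and choose a time on the plateau. The group can keep its medium and harvest at 20 hours.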